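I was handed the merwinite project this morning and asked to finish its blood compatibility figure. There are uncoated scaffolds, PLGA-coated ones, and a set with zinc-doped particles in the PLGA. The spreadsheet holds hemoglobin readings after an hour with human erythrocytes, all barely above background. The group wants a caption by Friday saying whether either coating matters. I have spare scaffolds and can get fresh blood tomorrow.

Merwinite will still be dissolving long after that first hour, so these three could be far apart by the next day. For now, I can only write "no hemolysis was detected at one hour."

I'll run fresh triplicates for 1 and 24 hours. Each duration gets its own saline and water controls and cell-free scaffold blanks, or I could mistake aging cells and debris for scaffold damage. From blanked readings, I'll calculate 100 × (sample − saline)/(water − saline). Both times go in the figure, and my coating comparison will rest on the later percentages.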